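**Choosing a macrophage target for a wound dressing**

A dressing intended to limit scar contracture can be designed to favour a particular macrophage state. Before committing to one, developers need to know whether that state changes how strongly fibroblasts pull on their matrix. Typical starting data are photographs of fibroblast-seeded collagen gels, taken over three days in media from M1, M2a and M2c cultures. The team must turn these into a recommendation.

The customary medium is collected after a wash at 24 hours, which removes the polarising agents but also the early M1 cytokines. The subsets may then look interchangeable, and a useful target may be dropped. Before choosing, assay the 0–24 hour medium alongside the later one. If TNF-α, IL-1β and IL-18 fade, reconstruct each subset's early profile from recombinant proteins, excluding the agents, which can alter compaction themselves. Confirm that restoring the agents reproduces the early medium's effect. Only then rank the agent-free mixtures, remembering that they represent just the factors included.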